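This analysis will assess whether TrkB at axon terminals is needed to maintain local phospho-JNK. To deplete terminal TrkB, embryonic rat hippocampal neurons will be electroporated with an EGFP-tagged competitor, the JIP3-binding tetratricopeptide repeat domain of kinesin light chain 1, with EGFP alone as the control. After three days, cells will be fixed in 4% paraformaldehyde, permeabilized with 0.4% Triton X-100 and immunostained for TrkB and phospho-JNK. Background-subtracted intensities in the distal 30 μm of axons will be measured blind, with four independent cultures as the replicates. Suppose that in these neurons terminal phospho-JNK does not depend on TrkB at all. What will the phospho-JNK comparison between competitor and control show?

If terminal phospho-JNK is independent of TrkB, I would expect no difference only if the competitor leaves JNK's other inputs alone. So what does it actually block? The tetratricopeptide repeat domain binds JIP3 and competes with intact kinesin-1 for it. That depletes terminal TrkB because JIP3 links the receptor to the motor. But JIP3 is also a scaffold for JNK and its upstream kinases, and its delivery supports JNK activation at axon tips. The same domain binds JIP1, another JNK scaffold. I would therefore be interrupting delivery of the JNK signalling machinery along with the receptor.

Could that effect be too small to matter? JIP3 can also bind kinesin heavy chain directly, and some JNK will arrive or be activated by other routes, so I would expect residual signal. However, competition strong enough to deplete TrkB over three days must substantially disrupt the very linkage that carries the scaffold. I cannot count on one being lost while the other is spared.

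I also wonder about the direction, because JIP3 participates in retrograde transport, and losing it can trap active JNK at terminals. Here, though, the construct targets its attachment to the anterograde motor, making reduced delivery the likelier outcome. EGFP alone controls for neither effect.

I therefore expect distal phospho-JNK to be lower with the competitor than with EGFP, alongside lower TrkB, even though TrkB has no role in maintaining it. That would look misleadingly like TrkB dependence. To test the hypothesis, I would knock down TrkB with a rescue control, or inhibit it acutely at the terminals, leaving kinesin and JIP binding intact. Under the stated assumption, phospho-JNK should then stay unchanged. Staining for distal JIP3 and total JNK would help confirm why the competitor lowered it.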